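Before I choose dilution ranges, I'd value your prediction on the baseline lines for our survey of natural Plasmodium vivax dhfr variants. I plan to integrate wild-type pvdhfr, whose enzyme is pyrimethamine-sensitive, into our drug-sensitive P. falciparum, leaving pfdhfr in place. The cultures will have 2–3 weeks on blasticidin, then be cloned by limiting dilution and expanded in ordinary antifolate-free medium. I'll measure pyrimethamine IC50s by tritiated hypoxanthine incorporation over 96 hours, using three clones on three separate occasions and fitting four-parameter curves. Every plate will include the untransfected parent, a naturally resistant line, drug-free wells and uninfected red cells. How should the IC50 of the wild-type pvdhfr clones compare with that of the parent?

I'd expect the wild-type pvdhfr clones to stay pyrimethamine-sensitive, with an IC50 close to the parent's and far below that of the resistant line.

The clones will contain two DHFR enzymes, and the drug inhibits both, so neither offers a way around the block. Extra enzyme could nudge the IC50 upward, perhaps by up to a few-fold if expression is strong, but that is small beside the shifts of a hundredfold or more that highly resistant alleles can give.

Might selection have altered the parasites' own pfdhfr? For that to matter, a rare mutant or amplified parasite would have to take over the culture or be picked during cloning. Blasticidin inhibits protein synthesis and gives no advantage to a dhfr variant, and the parasites see no antifolate until the assay. Nothing is enriching those variants, so the chance of their accounting for your three clones is negligible. I wouldn't plan around it.

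Use the same dilution series for the parent and the wild-type clones, centred on the parent's usual IC50. As a rough guide, that will be a few to a few tens of nanomolar, depending on the folate and para-aminobenzoate in your medium. Threefold steps from about 0.1 nM to 2 µM should capture both plateaus and any modest shift. Give the resistant line a separate, higher series extending into the tens of micromolar.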